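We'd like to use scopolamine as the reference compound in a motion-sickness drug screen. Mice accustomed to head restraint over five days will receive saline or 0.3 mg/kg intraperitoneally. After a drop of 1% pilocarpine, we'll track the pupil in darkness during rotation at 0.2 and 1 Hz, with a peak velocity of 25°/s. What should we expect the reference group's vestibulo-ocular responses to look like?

Restraint stress is the usual concern, but five days of habituation for both groups should keep it from driving the comparison.

I would look instead at whether your test compound disables a step in the assay. When a helper drug needs a receptor that the treatment has blocked, the assay can work beautifully in controls and break down in treated animals.

Your helper is pilocarpine, which contracts the iris sphincter through muscarinic receptors. Scopolamine blocks these, dilating the pupil within minutes and for at least an hour and a half. As planned, expect oversized pupils and broken traces. You couldn't tell a suppressed reflex from poor tracking, so the screen would have no trustworthy benchmark.

Supplement the pilocarpine with brimonidine 0.2%/timolol 0.5%. Brimonidine reduces noradrenaline release, weakening the dilator by a route that scopolamine leaves open, although the advantage over pilocarpine alone rests on reported experience. Pilot 1–2 μL at injection, pilocarpine five minutes afterwards, and recording 15 minutes after that. With sound tracking, expect scopolamine to lower gain by roughly half, and more at the slower frequency. To make that drop interpretable, correct the calibration for pupil diameter and use both sets of drops in every arm of the screen, saline included.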